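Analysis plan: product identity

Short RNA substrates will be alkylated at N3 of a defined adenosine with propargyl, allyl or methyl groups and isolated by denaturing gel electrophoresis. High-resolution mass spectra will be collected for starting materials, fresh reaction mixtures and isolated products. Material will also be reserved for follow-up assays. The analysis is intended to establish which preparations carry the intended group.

Acceptance masses will depend on sample history. Propargylated RNA will be expected at +38.02 Da when crude and at +28.03 Da once gel-purified. Hydrolytic ring opening produces a +56.03 Da formamide, which deformylates during purification, so requiring either heavier mass would misclassify successful preparations.

Every spectrum will be searched at Δ, Δ + 18.01 and Δ − 9.98 Da from its unmodified control, with Δ equal to 38.02 for propargyl, 40.03 for allyl and 14.02 for methyl. Mixtures will be accepted for allyl and methyl, whose conversion is incomplete. A 10 Da loss between paired crude and isolated samples will be taken as support for aminoimidazole formation.

Alkyne retention will be tested by copper-catalysed biotin azide coupling and gel shift, which the +28 Da species should pass. Ambiguous propargyl samples will undergo nucleoside LC-MS in positive mode, with extraction of m/z 296.13, 324.13 and 306.12. Absence of a new 260 nm peak will not count against modification, given apparently weak absorbance and possible co-elution with guanosine.

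The pathway will be reported as inferred. Because its kinetics are undetermined, no dominant form will be presumed for samples isolated by other routes.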